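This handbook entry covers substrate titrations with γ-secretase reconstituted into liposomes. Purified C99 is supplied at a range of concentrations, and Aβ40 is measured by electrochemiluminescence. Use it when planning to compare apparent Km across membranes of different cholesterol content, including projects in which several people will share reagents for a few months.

1. Purify C99 just before the titration whenever possible. In a detergent-based AlphaScreen assay, frozen C99 reportedly reads erratically at low substrate, increasingly so beyond a week at −80°C. That has not been established for liposomes or this readout, so test any frozen lot as follows.

2. Prepare three reactions at the lowest planned C99 concentration, with inhibitor blanks. A lot can look excellent at saturation without being reliable here.

3. Read each reaction at three twofold dilutions. Use real reactions because synthetic Aβ may behave well when samples do not.

4. Match the C99 in the standards to each dilution, and stay within this platform's linear range. Uncleaved substrate can compete for a shared antibody, and out-of-range readings would confound the test.

5. Subtract blanks and multiply by the dilution factors. Require agreement between reactions and constant values within replicate error, since dilution should not change the answer.

6. Release a passing lot provisionally, and compare it once with fresh C99 before quoting Km. If the lot fails, run the cholesterol series with a new preparation.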